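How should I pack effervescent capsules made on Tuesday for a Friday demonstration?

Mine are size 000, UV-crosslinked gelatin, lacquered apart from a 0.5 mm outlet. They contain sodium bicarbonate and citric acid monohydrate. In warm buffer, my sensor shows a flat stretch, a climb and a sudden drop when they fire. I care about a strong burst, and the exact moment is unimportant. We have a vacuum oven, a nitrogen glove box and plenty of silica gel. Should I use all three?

The peak on your trace occurs when climbing gas pressure meets the strength of the outlet, which probably falls as the gelatin soaks. Anything that delays the climb therefore tends to lower the peak. Because little buffer crosses the lacquer, the water in the monohydrate helps set the pace. Remove it in the oven and you may lose more than half the pressure before storage even starts.

Use only the glove box. At 15–19% relative humidity, mix 1.2 parts bicarbonate with one part undried acid by mass, load about 420 mg per capsule and seal the seams with UV-curing glue. Close them in foil pouches inside the box, heat-seal these and leave them at room temperature. Silica gel and refrigeration both embrittle the shells.

On Friday, expect a later burst of similar strength. This rests on limited bench evidence, so rehearse with at least five fresh and five stored capsules. Should you ever need dried acid for steadier timing, add an enteric coat and let pressure build in simulated gastric fluid first.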